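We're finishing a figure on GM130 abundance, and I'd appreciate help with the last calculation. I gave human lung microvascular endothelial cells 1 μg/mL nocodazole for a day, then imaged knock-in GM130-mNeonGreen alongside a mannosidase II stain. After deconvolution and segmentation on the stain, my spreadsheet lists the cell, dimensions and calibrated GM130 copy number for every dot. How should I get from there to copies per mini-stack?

Add a column for stacks per dot: n = max(1, round(L/0.6)), where L is the long axis in micrometres and 0.6 approximates one stack's length. Then divide each cell's summed GM130 copies by its summed n.

Around half the dots in such cells may be stable doublets about 1.2 μm long, so simply averaging your rows would overshoot by roughly 50%.

This has not been seen consistently everywhere. Use electron microscopy on a parallel sample to check both pairing and unit length, and put your own doublet fraction in the legend.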